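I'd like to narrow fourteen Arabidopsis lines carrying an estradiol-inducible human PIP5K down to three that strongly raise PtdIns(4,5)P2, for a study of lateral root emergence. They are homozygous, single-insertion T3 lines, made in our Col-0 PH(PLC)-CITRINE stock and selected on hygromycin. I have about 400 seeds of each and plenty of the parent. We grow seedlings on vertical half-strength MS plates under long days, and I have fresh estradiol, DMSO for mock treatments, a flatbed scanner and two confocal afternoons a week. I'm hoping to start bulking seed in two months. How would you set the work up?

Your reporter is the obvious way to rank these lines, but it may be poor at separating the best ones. Before any probe decides which lines survive, it is worth asking whether it agrees with a direct measurement under the same treatment. This one can fail outright. Experiment, rather than any deduction, has given some evidence, still thin, that PH(PLC) may stay cytosolic in Arabidopsis roots even when an induced human PIP5K converts much of the PtdIns4P to PtdIns(4,5)P2. You could see this by imaging a few roots from a batch sent for lipid analysis. Root stunting is no substitute, since roots slow for many reasons.

Spend the first fortnight growing seedlings and securing a collaborator for ³²P labeling and thin-layer chromatography. Assay all fourteen lines and the parent at about six days old, in triplicate, after roughly 20 hours of labeling with 5 µM estradiol or matched DMSO. Rank by the induced-to-mock change in PtdInsP2 as a share of labeled phospholipid, expecting PtdInsP to fall alongside. Bulk the top three whose uninduced levels match the parent, and drop no line for an unmoved reporter.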